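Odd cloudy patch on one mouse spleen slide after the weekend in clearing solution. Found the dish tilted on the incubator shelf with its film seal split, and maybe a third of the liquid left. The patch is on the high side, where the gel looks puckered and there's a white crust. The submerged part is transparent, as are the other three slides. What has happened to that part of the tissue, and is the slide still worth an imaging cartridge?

That part of the gel dried out. Liquid escaped or evaporated through the split seal, and the tilt left the high side exposed, so the gel shrank and the tissue stopped clearing. The crust is SDS and salt from the clearing solution. The slide is probably still worth a cartridge if the submerged part contains what you need, but I'd write off the patch, since even if it clears, its RNA and geometry will be unreliable.

Move the slide to a clean dish with 5 mL of clearing premix warmed to 37 °C. Let the crust dissolve for 30 to 60 minutes, changing the liquid once, without wiping or pipetting onto the gel. Then give it a night at 37 °C in 5 mL of fresh premix with 50 µL of proteinase K. Photograph the patch first, because its boundary may be hard to find once it rehydrates.

The next day, wash as usual and watch the gel while gently rocking the dish. A wrinkle that stays put is tolerable, but a flapping edge or liquid creeping underneath could spoil focus or shed fragments into the flow chamber. If it's firmly attached, do the DAPI and polyT stain and, if you can, check it on a fluorescence microscope before thawing a cartridge. You want crisp nuclei in one plane, with signal comparable to a good slide.

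If it passes and has enough red and white pulp, image it with a margin of about a millimeter from the old waterline. Run the other three first, and compare transcripts per cell before pooling the data, since even the submerged part sat in concentrated solution. If the gel is lifting, or the other slides already cover that animal, save the cartridge and recut if needed.

For future weekends, keep the sealed dishes level inside a lidded box with wet paper towels, as sealing film often splits when warm.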